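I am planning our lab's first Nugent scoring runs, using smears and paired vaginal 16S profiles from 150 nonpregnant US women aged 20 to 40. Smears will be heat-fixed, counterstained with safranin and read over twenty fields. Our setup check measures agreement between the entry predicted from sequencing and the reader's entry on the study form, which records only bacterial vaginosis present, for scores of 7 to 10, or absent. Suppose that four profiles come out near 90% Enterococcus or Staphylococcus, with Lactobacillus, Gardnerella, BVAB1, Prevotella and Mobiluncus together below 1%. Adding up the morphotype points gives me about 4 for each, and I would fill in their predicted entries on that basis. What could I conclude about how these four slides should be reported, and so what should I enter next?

Let's check the sum first. No Lactobacillus morphotypes earns 4 points, no small Gardnerella or Bacteroides-type rods earns 0, and no curved rods earns 0, so 4 + 0 + 0 = 4. Gram-positive cocci earn nothing. That is nominally intermediate, although it arises purely from missing lactobacilli, and a reader might reasonably describe such a slide as coccal flora poorly captured by the score.

Would that distinction change our comparison? It could if the form had an intermediate or other-flora category, but ours records only whether the score reaches 7. A reader who writes down 4 and one who remarks on abundant cocci both enter absent.

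Could the slide reach 7 while the profile predicts 4? Sequencing gives proportions, whereas the reader counts cells per field, so we should consider the minor organisms. A few lactobacilli would only lower the score. Going upward takes three more points, for example from at least five small rods per field with no lactobacilli. That is unlikely from taxa totalling under 1%, although the unlisted remainder could contribute in a dense smear.

We might also worry that heat fixation or excess decolorisation would make enterococci resemble Gram-variable coccobacilli. Their rounded shape and arrangement in pairs or chains should usually distinguish them, and such a misreading is exactly the disagreement our check ought to reveal. If the profiles instead reflect contamination of low-biomass samples, we would expect sparse smears, which again fall below 7.

So we should enter bacterial vaginosis absent as the prediction for all four and keep them in the agreement analysis. We can be quite confident that the reader's independent entries will match. Absent here means that the Nugent criterion is not met, without implying a normal, Lactobacillus-dominated flora.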